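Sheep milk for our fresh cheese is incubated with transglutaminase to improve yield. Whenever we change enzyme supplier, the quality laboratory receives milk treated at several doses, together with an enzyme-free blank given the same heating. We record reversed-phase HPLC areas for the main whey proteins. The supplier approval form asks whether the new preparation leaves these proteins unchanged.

1. Never approve on areas alone. Whey peaks can swell while monomers decline, probably because cross-linked products co-elute. The extent in sheep milk is uncertain.
2. Divide each area by the blank's. Ratios exceeding one beyond repeatability flag interference, because the enzyme makes no whey protein.
3. Whatever the ratios, run all doses on non-reducing SDS-PAGE with standards, because sorting by size separates monomers from their cross-linked products.
4. Record dose-dependent fading of whey monomer bands as modification. Without this check, enter "preservation unconfirmed", since steady peaks can conceal losses.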